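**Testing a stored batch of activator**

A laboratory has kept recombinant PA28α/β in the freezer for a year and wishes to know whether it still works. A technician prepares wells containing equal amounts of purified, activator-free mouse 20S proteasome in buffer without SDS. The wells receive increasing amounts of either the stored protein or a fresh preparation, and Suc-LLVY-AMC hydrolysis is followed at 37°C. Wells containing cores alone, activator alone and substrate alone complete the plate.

The customary approach reads PA28 function from cleavage. Its weakness appears in macrophage gradients, where PA28 loss may barely register and LMP7 loss has no agreed effect. Because laboratories disagree, such samples require blots for both proteins and local checks with knockouts.

This plate, however, contains purified 20S cores, which PA28 stimulates strongly, so the customary reading is sound. Subtract the substrate blank, confirm that activator alone is inactive, and divide each rate by the core-only rate. Matching stimulation curves for the two batches, particularly below saturation, show that storage has preserved function.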